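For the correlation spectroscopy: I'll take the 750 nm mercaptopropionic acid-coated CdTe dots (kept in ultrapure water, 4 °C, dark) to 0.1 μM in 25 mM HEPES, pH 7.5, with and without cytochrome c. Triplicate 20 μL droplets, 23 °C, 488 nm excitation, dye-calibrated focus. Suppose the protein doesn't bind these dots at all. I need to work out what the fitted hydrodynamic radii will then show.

Correlation spectroscopy measures how long fluorescent particles take to cross the focus. The dye calibration converts that time to a diffusion coefficient, and the Stokes–Einstein relation gives the hydrodynamic radius. Only the dots emit appreciably, so free cytochrome c adds no diffusing component. A bound layer of this roughly 3 nm protein would slow them.

Could unbound protein change the fit anyway? At micromolar concentrations, it changes viscosity by far less than 1% and absorbs little light over the short path to the focus. Cytochrome c can quench dots by electron transfer, but this needs close contact, and occasional collisions should cause little quenching. Dot blinking can bias the absolute radius, but at the same low excitation power that bias is shared by both samples.

The fitted radii should therefore be **the same with and without cytochrome c, within replicate scatter**. Both should be the bare coated-dot value, probably a few nanometres, with overlapping normalized correlation curves and no rise as protein is added.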